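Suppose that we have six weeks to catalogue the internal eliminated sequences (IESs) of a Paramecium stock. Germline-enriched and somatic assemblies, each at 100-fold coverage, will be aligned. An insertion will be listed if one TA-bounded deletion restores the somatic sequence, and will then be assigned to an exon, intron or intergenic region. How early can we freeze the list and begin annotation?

Shallow sequencing is the usual concern, but this coverage is ample. The schedule depends more on the fact that one pass-or-fail test has the final word. A test modelled on ordinary cases consistently loses real ones that are built differently. In prime editing, searching for nicking guides only beside Cas9's preferred motif overlooks candidates beside a weaker motif that can also work.

Our test assumes one element per alignment gap. When only one or a few retained bases separate two IESs, the aligner cannot anchor between them and reports a single insertion. Cutting at its outermost TAs also removes the spacer and a retained TA, so the match generally fails and both IESs vanish. The shortfall is probably a few percent.

Schedule a second pass before the freeze. Save the rejects, and locate somatic sites where read alignments end in excess. Test rejects and read-only sites as tandem pairs, accepting two TA-bounded parts, each at least about 26 bp, whose removal restores the somatic sequence exactly. Begin annotation once reads spanning the spacer and outer junctions confirm the splits.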